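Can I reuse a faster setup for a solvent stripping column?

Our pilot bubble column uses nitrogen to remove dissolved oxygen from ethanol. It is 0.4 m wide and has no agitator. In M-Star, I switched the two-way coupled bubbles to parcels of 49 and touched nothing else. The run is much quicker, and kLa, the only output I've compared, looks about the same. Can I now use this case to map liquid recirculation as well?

Best answer: Compare the time-averaged velocities in your two runs first. You may have lost around half the recirculation. By default, M-Star has scaled parcel force with the square root of bubble count, so 49 bubbles supply the force of seven. Longer bubble residence keeps kLa nearly unchanged anyway.

Find the third-law coupling exponent, set it to 1, and repeat the fast case. Check velocity, holdup and kLa against your original. A pilot column should regain its individual-bubble velocities, but at industrial size the same setting can concentrate enough force to destabilize the simulation.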